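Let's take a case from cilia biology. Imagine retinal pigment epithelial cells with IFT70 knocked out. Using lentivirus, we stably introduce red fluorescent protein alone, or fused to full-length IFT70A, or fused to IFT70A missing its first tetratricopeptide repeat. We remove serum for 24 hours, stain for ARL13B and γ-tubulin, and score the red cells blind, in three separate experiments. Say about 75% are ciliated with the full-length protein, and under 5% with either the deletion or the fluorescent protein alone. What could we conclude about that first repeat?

The obvious reading is that IFT70A needs its first repeat to support cilium formation. The full-length protein restores cilia to about three quarters of the cells, whereas the deletion does no better than the fluorescent protein alone.

We would be misled if the shortened protein were never made, or were destroyed so quickly that the cells effectively had none. A failed rescue would then tell us little about what that protein can do. But we have scored only red cells, and the fluorescent protein is part of the same polypeptide. Cells that failed to make the fusion, or degraded it wholesale, would be dark and would not enter our count. For absence to explain the result, the IFT70A portion would have to be removed almost completely while its tag survived, and we have no particular reason to expect that. A modest drop in abundance is also a poor explanation, since lentiviral expression usually supplies ample protein and varies from cell to cell, so we would expect at least partial rescue.

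The straightforward reading therefore holds. We cannot yet say whether the repeat contacts a partner directly or keeps the protein in the right shape, but we can conclude that it is required for IFT70A to restore ciliogenesis in these cells.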